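To measure RNA folded into four-stranded structures, microscopists stain cells with QUMA-1. Its selectivity holds in human cells, but fixed malaria parasites give substantial signal from DNA as well. Only parallel digestions with DNA- and RNA-destroying enzymes show which is which. Specificity, in general, depends on what else the sample contains, and newcomers get recorded as the intended target.

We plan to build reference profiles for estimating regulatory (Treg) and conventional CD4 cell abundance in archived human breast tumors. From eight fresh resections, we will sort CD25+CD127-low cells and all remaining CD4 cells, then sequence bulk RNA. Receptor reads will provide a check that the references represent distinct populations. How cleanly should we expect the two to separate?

The sorting rule comes from blood and, like the dye, is entering unfamiliar material. Treg-like cells outside the CD127-low gate would be our stray DNA, contributing signal under the wrong heading. The conventional reference would acquire regulatory genes, and useful distinguishing genes could be dropped.

Expect separation that may be poorer than in blood. Breast tumor CD25+CD127+ cells can carry an activated Treg program, and they are party to much of the clone sharing with Tregs. Including them can therefore blur the profiles and inflate receptor overlap. This rests on few tumors, so verify it. No digestion will do that here, and bulk RNA cannot distinguish a mixture from an intermediate state.

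1. Sort three fractions: CD25-negative, CD25+CD127-low and CD25+CD127+.
2. Examine FOXP3, CCR8, LAYN and CTLA4 in single cells from each, within the same tumor.
3. Build the conventional reference from CD25-negative cells, keeping a separate double-positive profile.
4. Calculate receptor overlap for all three pairs.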